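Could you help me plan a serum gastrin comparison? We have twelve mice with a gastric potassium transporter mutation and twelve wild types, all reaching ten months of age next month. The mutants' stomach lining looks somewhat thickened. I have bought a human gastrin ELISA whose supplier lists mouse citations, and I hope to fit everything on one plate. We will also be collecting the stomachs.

Your priority is to obtain serum from about four mice with established hypergastrinaemia, such as mutants unable to secrete acid, and four matched normals. A human kit can miss raised mouse gastrin despite citations and a good curve. Evidence for this is limited to one kit, but these sera will test yours.

1. Fast all mice equally, ice the blood immediately, separate it cold and freeze at −80 °C, keeping spare aliquots.
2. Allow 48 wells for study duplicates and 16 each for standards and blanks, control mice, and spikes and dilutions. Dilute high serum into the normal range to see whether modest differences register.
3. Read the controls first, calculating exp(mean ln high − mean ln normal) with a Welch interval on the log scale. If the expected separation is missing or strongly compressed, move to a mouse-validated radioimmunoassay, however good the spikes and dilutions look.
4. If the controls pass, compare your genotypes by the same calculation.
5. Count parietal cells per gland at matched stomach sites. Reduced counts with apparently normal gastrin call for a second assay.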